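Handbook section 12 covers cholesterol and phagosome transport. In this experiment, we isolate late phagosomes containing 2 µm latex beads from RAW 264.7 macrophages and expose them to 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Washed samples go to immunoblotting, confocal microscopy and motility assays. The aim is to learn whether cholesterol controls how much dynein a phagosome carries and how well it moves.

1. Load equal phagosome numbers, matching OD600 against a bead standard curve. This matters most, because extraction can remove about half the Rab7 and flotillin while sparing dynein. Normalizing to either gives 1/0.5 = 2, a false doubling.
2. Report each protein separately at every dose, within the linear range. Findings vary between labs, so establish retention in your own preparation.
3. Stain with filipin to confirm that cholesterol left.
4. Trace dynein staining around at least 20 phagosomes per condition, blind. The mean should agree with the blot. A steady mean with a smaller standard deviation suggests dispersed clusters, within diffraction limits.
5. Score motile fraction, speed and time above half-maximal trap load at matched stall forces. Retained motors that cooperate poorly give fewer movers and briefer stalls at normal speed, so movement cannot stand in for amount.
6. Treat dynein-coated beads alongside to exclude direct inhibition.
7. Test purified lipophosphoglycan, verifying that cholesterol, Rab7 and dynein remain. Cyclodextrin alone cannot distinguish the effect of dispersal from that of Rab7 loss.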